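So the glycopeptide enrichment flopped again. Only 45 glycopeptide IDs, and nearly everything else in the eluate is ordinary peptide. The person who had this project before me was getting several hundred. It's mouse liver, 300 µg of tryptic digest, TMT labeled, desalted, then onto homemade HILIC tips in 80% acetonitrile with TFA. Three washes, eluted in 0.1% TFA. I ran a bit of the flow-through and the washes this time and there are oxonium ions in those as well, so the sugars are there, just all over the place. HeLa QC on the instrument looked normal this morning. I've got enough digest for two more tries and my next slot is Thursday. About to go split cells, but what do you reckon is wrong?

My best bet is that the tips are overloaded, since 300 µg is a lot for a small homemade bed, and glycopeptides are escaping during loading. Next is too much water in the load or washes, which strips them off. Channeling or undersized washes could also explain all the ordinary peptide left behind. TMT makes peptides more hydrophobic and weakens retention, so check whether your predecessor used it, and which resin they packed.

I'd dry the digest, dissolve it in the aqueous portion, then add acetonitrile to a final 80% with 1% TFA. If you've been using 0.1%, that becomes my top suspect, because ion pairing is what keeps ordinary peptides from sticking. Use roughly 10 to 15 mg of resin, wet it with water, equilibrate in fresh loading solvent, and pass the sample through slowly three times. Wash three times with about ten bed volumes of that solvent, and elute as before.

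Before Thursday, try 20 to 30 µg on one of your current tips, if you can borrow a short run. A much higher share of spectra with oxonium ions points to overload. If it's still poor, switch to a commercial HILIC or MAX cartridge. Keep your flow-through and washes, since you can dry and re-enrich them.

Also check that the search includes TMT and that you're using stepped collision energy. Plenty of oxonium spectra with few IDs would point there.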